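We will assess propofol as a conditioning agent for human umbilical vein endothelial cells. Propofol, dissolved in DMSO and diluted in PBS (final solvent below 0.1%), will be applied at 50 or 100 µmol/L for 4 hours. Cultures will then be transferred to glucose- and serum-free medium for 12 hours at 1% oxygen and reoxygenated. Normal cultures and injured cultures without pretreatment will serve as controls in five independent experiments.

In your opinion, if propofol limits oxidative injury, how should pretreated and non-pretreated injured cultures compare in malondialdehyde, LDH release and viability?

My first thought is about the solvent, because the injured controls apparently receive none. DMSO scavenges hydroxyl radicals, and 0.1% is about 14 mmol/L, so I can't dismiss it on concentration alone. However, it is present only during pretreatment. It crosses membranes freely and leaves with the medium change, so perhaps a hundredth to a few hundredths would remain, as a rough estimate, during the injury. That is far too little for substantial scavenging. To mimic or mask protection, it would have to leave a lasting change after four hours at a level that endothelial cells generally tolerate well. I think that is unlikely, although matching DMSO in the controls is easy and worthwhile.

Then I wonder whether the same medium change removes the propofol before it can help. Propofol is a lipophilic phenolic antioxidant, so some will stay in membranes initially, but much may leave over twelve hours. That could reduce direct scavenging at reoxygenation. Still, a conditioning experiment is meant to detect protection that outlasts exposure, including induced antioxidant defences. Washout therefore affects the size and mechanism of any benefit without changing its expected direction.

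If propofol limits oxidative injury, I expect pretreated injured cultures to have lower malondialdehyde, lower LDH release and higher viability than injured cultures without pretreatment. They will probably fall between the injured and normal controls, since twelve hours without glucose or serum also causes damage that isn't oxidative. Protection may be greater at 100 than at 50 µmol/L, though a plateau would also fit. I would express malondialdehyde per milligram of protein and collect LDH over the same intervals in every group, including the deprivation medium if it is replaced at reoxygenation. That pattern would support protection by propofol pretreatment with reduced lipid peroxidation.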